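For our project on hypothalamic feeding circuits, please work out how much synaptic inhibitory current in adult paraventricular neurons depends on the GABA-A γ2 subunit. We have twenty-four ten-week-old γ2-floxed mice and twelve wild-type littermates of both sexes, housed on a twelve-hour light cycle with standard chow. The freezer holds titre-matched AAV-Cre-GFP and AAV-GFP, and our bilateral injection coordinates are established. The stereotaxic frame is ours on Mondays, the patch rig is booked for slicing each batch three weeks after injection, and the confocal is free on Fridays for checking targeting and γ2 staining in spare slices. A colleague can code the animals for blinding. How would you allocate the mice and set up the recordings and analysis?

The animals fit the comparison well. Floxed mice given Cre or GFP reveal the effect of deletion, while wild-type littermates given Cre show whether the enzyme itself alters inhibition. Splitting the wild types between viruses would weaken that control for little gain. Injecting at ten weeks also avoids developmental compensation.

Viral deletion depends on existing protein clearing after recombination, and neurons cannot dilute it by dividing. However, GABA-A receptors turn over within days, so three weeks should be enough, and the planned staining will show substantial persistence. Missed injections will be caught on the confocal. Spread to neighbouring neurons could alter presynaptic firing, but recording miniature currents largely removes that influence. Other γ subunits may sustain some current in the hypothalamus, although that is part of the answer, since I am measuring what is lost without γ2.

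I am less sure how the loss will appear. Shrinking events may fall below detection, leaving mean amplitude deceptively normal, so charge per second is the more suitable outcome. Paraventricular neurons are also diverse, but consistent sampling across groups should keep that from becoming a bias. None of this calls for an extra cohort or pilot.

I would go ahead with twelve floxed Cre, twelve floxed GFP and twelve wild-type Cre mice, randomized within sex and litter and coded by the colleague. I would inject two per group on each of six Mondays and record three weeks later, aiming for five or six GFP-positive cells per mouse. Recordings would use a high-chloride internal at −70 mV with TTX, NBQX and AP5, finishing with gabazine. Exclusions for targeting and series resistance would be fixed before unblinding, and healthy cells without events would count as zeros. I would compare miniature charge per second using mouse means, adjusting for sex and batch, and report the percentage reduction against each control with confidence intervals, alongside frequency, amplitude and decay.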